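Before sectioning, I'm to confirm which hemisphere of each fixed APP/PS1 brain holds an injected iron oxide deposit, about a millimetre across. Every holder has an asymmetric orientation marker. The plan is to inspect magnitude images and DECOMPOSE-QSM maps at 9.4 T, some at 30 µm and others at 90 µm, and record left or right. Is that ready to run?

An accidental image flip is the obvious hazard, but the marker settles orientation.

I do notice the mixed voxel sizes. Losing small sources inside large voxels can tilt a fitted balance between components. In amyloid cortex, the coarser setting gives a higher paramagnetic mean and a weaker diamagnetic one, probably because plaques go unresolved. That would mislead me if I were ranking these brains by iron.

But I'm only locating one large object within each brain. Both hemispheres share a voxel size, and the deposit spans about eleven voxels even at 90 µm. The cortical background may well shift, yet that can't move a deposit across the midline. I'll run the plan as written and record the sides.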